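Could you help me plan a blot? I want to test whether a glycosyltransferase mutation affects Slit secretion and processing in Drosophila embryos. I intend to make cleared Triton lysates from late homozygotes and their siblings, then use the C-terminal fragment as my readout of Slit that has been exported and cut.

Scoring that band alone could suggest a defect where none exists, because some embryo extracts rarely show Slit-C even after cleavage. This varies by lab, so check your sibling controls first.

Run duplicate blots with anti-Slit-N (1:50,000) and anti-Slit-C C555.6D (1:100), inspecting around both 40 and 80 kDa for Slit-C. If Slit-N appears, cleavage has happened, although you won't know the proportion cut or whether export is normal. Score processing from Slit-N, and assess secretion separately by staining for extracellular Slit.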